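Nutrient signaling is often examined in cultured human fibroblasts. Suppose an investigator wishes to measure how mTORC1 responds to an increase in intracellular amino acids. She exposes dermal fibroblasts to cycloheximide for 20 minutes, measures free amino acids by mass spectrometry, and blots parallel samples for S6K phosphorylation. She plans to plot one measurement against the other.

Even a close correlation would leave the cause unsettled. Arresting ribosomes spares amino acids, but it also lets unstable proteins run down. Among these is NPRL2, a member of the GATOR1 complex that holds mTORC1 in check. Its tagged, overexpressed form has a half-life of about a quarter of an hour, implying a loss of some 60% during this treatment. The native protein may persist longer, and how much its loss adds to the signal is unknown.

The sounder design supplies amino acids from outside. Fibroblasts are starved of them for 50 minutes and then given a warmed, neutral mixture, with glutamine, at ordinary medium concentrations. Glucose and dialyzed serum are kept uniform. After 10 minutes, phospho-T389 is normalized to total S6K and compared with that in mock-treated starved cultures.

Where translational arrest is unavoidable, NPRL2 must be measured too, using an antibody checked against depleted cells. All three measurements are made at 0, 5, 10, 15 and 30 minutes, with vehicle controls. A nutrient interpretation is tenable only if amino acids and phosphorylation increase ahead of NPRL2 loss, although other short-lived inhibitors may still play a part.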